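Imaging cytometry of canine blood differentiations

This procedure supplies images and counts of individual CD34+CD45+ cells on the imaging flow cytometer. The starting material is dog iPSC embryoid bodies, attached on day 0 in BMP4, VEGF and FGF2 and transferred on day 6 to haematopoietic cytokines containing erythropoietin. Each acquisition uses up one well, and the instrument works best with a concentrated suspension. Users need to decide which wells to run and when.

1. Reserve the instrument for day 7, with wells for days 6 and 8 too. The target cells appear alongside the first round cells and can disappear by day 9.
2. Concentrate sparse samples by pooling same-day wells and resuspending in a small volume. Older cultures give denser suspensions, but these become largely erythroid and lack the double-positive progenitors.
3. For each new line, image daily from day 5 to day 9 and choose the day with most double-positive cells per well, because this schedule has little support beyond one line.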